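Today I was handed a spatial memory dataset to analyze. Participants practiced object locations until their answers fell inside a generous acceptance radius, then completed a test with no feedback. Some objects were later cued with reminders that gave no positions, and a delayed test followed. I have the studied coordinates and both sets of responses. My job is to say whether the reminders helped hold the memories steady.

People trained to a loose standard tend to repeat their own misplacements. What I should expect a reminder to preserve, then, is the person's version of the location.

My first instinct was to regress delayed error on baseline error. But a response could travel all the way around its target without either number changing. I need the gap between the responses themselves, so I will compute drift = sqrt((x2 − x1)² + (y2 − y1)²) and commit to it now as my stabilization measure. Delayed distance from the target will be my secondary measure, for accuracy.

A guess makes a useless anchor. I will remove baseline errors more than two standard deviations above each person's mean and balance the remaining conditions on baseline error.

Are the offsets really remembered? With conditions pooled, most people should land nearer their earlier answer than the target, on average. Failing that, I will return to error. Otherwise, I will test the per-person differences, uncued drift minus cued drift, against zero.

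Better sensitivity is plausible but not established, so I will show both effects together.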